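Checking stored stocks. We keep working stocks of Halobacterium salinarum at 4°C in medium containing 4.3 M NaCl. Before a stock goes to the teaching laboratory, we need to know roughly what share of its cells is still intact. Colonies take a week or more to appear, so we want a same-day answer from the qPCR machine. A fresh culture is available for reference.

DNA from dead cells amplifies unless something blocks it. Propidium monoazide (PMA) does this poorly here, because salt weakens it and the protein S-layer apparently obstructs entry.

1. Pellet stock, fresh cells and killed cells (70°C, 10 minutes). Resuspend gently in 2 M NaCl, 25 mM KCl and 15% sucrose. Sucrose keeps live cells intact at this salinity, but go no lower.
2. Add EDTA to 5 mM for 10 minutes to disaggregate the S-layer. Fresh rods should become spheres that still exclude dye.
3. Split each suspension and give half 50 µM PMA. Keep both halves dark for 10 minutes, then illuminate on ice (470 nm, 40 minutes) to bind the dye permanently.
4. Lyse in water and amplify about 580 bp, since longer targets are more easily blocked. Expect over ten cycles of dead-cell suppression, but only about six without EDTA or three with 100 bp.
5. Calculate ΔCt = Ct(PMA) − Ct(untreated). The intact fraction is approximately 2^−(ΔCt − fresh ΔCt).

Require control shifts near zero (fresh) and at least ten (killed). Aged cells may be fragile, so compare live/dead staining before and after spheroplasting.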